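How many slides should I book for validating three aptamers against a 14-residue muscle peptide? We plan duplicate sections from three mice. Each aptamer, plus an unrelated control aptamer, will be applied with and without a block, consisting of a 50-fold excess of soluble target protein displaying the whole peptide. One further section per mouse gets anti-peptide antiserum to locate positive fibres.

The count depends on whether a failed block would need a second experiment to interpret it. It does when antiserum is the blocker, because antibodies may cover only part of a short peptide and leave a specific aptamer room to bind. Your antiserum never meets the aptamers, however. Your competitor offers them the entire sequence they were selected on, so antibody coverage cannot affect the outcome.

Four aptamers, two conditions, two sections and three mice make 48 sections, and the locating stains add three. Book 51 slides at one section each, average the duplicates, and compare blocked with unblocked signal within each mouse.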